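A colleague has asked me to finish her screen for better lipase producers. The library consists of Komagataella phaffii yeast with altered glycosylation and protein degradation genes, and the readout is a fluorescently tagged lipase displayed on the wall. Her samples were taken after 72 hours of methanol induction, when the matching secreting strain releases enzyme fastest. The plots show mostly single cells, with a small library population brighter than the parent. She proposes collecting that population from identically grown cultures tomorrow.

Does this sample represent the stage we hope to improve? With these gene classes I would worry if we were screening a filamentous fungus as young germlings. Those are sampled early so that they fit the nozzle, probably before glycosylation or degradation limits output, and good clones can go unseen. The remedy there is to induce for days and release protoplasts from the mycelium.

Her cells, though, are already being measured at peak secretion, and they are still single yeast cells that pass through the instrument intact. Stripping their walls would cost viability and give me access to no more relevant stage. I will follow her plan.

Tomorrow I will run the identically induced parent, gate on live single cells of comparable size, and sort the library's bright tail into ordinary growth medium. I will also keep some randomly chosen clones to see how much sorting helps. Display is only a proxy for release, so I will then test the recovered changes in the secreting strain, comparing supernatant lipase activity per unit of biomass with a marker-matched control.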